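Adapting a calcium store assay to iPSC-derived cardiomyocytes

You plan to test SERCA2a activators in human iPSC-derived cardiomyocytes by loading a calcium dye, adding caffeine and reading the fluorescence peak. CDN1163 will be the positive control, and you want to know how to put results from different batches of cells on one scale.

Use each plate's vehicle wells as the scale. Setting CDN1163 to 100% is tempting, but it may change more than peak height. In HL-1 cells, a 2 h incubation raises the caffeine peak and also stretches half-decay from a few seconds to nearly a minute as the dose rises. Whether iPSC-derived cells respond this way is unsettled, so begin with a check plate.

Run 0.1% DMSO beside 1, 5, 15 and 50 µM CDN1163. Collect 10 s of baseline, add 10 mM caffeine, and read every 2 s for 3 min. Divide each well's peak minus baseline by the vehicle mean. Also measure the time from the peak until the signal is halfway back to baseline.

If the control traces have long tails and you need a reference that changes only amplitude, first try a lower dose that still raises the peak. Accept it as a 100% standard only if its half-decay is close to vehicle. Otherwise, keep CDN1163 as evidence that the batch responds, and report candidates as fold over vehicle with their half-decay times.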